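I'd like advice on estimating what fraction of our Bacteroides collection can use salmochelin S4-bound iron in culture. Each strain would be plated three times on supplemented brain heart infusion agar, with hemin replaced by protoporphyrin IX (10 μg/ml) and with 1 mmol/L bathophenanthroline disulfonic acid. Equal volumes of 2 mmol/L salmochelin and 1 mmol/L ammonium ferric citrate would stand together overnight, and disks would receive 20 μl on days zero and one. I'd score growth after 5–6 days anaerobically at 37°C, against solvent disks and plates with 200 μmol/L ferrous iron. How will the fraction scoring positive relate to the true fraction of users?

The fraction scoring positive should closely match the true fraction able to use salmochelin S4-bound iron under these culture conditions.

Replacing hemin with protoporphyrin IX supplies the porphyrin that Bacteroides need without supplying iron, and bathophenanthroline disulfonic acid sequesters the ferrous iron in the anaerobic agar. Growth around a disk therefore depends on obtaining iron from what you applied.

Could leftover ferric citrate feed strains that cannot use salmochelin? That would require appreciable iron to escape loading. Your mixture contains 1 mmol/L salmochelin and about 0.5 mmol/L iron, and each salmochelin molecule can bind one ferric ion, so the siderophore is in twofold excess. Its catecholate groups bind ferric iron far more tightly than citrate does, and overnight is ample time for exchange. Essentially all the iron will arrive bound to salmochelin. The two doses also total only about 20 nmol of iron, against roughly 25 µmol of chelator in a 25 ml plate, so any traces released and reduced would be captured. Leftover citrate-bound iron will not inflate your count.

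The second dose and 5–6 days of incubation give slower users time to appear. Score a strain positive when it reproducibly forms a growth halo around salmochelin but not solvent, and negative when it grows only on the ferrous iron control. Report positives as a fraction of the strains whose controls behaved as expected.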